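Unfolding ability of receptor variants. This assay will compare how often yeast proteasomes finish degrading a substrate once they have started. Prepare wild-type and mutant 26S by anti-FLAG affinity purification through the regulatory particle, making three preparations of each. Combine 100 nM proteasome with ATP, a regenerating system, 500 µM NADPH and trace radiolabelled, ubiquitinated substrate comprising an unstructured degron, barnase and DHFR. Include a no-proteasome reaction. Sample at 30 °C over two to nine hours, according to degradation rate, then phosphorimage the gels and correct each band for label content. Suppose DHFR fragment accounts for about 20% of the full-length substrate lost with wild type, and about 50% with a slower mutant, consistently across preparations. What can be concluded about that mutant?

I start with what this assay relies on: a proteasome that has digested barnase either finishes DHFR or releases it as a stable fragment. With trace substrate and excess enzyme, that split should be independent of how quickly substrate is engaged. This works well for fast wild-type preparations, so I need to ask whether it holds for a slow mutant.

The longer incubation could deplete NADPH or ATP. Losing NADPH would make DHFR easier to unfold and reduce the fragment, opposing the observed difference. ATP exhaustion could increase it, but regeneration makes that unlikely, and it would show as a fragment fraction rising late in the time course.

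I also consider whether the mutant preparation makes fragment by another route. Purifying through the regulatory particle selects against free 20S, although it can bring along free 19S, which should mainly slow the reaction. The no-proteasome control would miss a co-purifying protease, but that protease would have to convert over a third of the consumed substrate into a DHFR-sized product, consistently across mutant preparations. That seems unlikely, particularly as the exposed degron is the easiest place to clip.

I conclude that the mutant is less processive on this substrate. Having reached DHFR, it finishes about 50% of the time, against 80% for wild type. The ratio of completion to release therefore falls from about 4 to 1, a fourfold drop in unfolding ability that slower binding alone would not explain. These yields cannot distinguish slower unfolding of DHFR from faster release.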